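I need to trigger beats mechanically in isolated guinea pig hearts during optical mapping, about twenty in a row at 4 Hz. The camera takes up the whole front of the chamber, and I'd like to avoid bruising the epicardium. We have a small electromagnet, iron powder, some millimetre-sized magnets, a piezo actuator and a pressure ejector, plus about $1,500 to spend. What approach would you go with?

I'd use the pressure ejector to fire brief jets of warm perfusate at the back of the heart. Nothing hard touches the epicardium, the nozzle stays out of view, and you already own the expensive part. Treat these settings as starting points.

1. Slow the heart to 2 to 3 Hz by removing the sinus node region or ablating the AV node, since its own rate can be close to 4 Hz.
2. Mount a blunt nozzle of 0.5 to 1 mm bore about 1 to 2 mm from the ventricle, clear of coronary vessels. Use short, stiff, bubble-free tubing and buffer at 37 °C, and support the heart so it can't swing.
3. Start with single 10 to 20 ms pulses at about 5 psi in late diastole. Increase until each triggers a beat, then work about 20 to 30% above that, because hard jets can also injure tissue.
4. Run your twenty pulses, resting a minute or two between trains. Mechanical capture fades with repetition, so if late beats drop out, change site before raising the pressure.
5. Record the trigger alongside the ECG and camera frames, and confirm that a jet aimed just past the heart does nothing. Submerge the nozzle to limit optical artefacts from ripples, and recheck the threshold after adding blebbistatin, if you use it.

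The piezo is better if timing precision matters most or the jet won't sustain twenty beats. It needs roughly 0.5 to 1 mm of travel and a rounded 2 to 3 mm silicone tip, so a bare stack won't do. If the epicardium must be completely undisturbed, try a coated magnet inside the right ventricle, driven from behind, though its position is harder to control. I'd skip the powder, which shifts and washes out.

Spend the money on a micromanipulator and rigid mount, keeping some for propidium iodide to check a pilot heart for damage. If you need to see where activation starts, aim from the side, at the edge of the imaged field.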